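Picture a band on a blot, detected by an antibody against myosin light chain with two phosphates. The protein in that lane is a mutant carrying only one. Probably the antibody mainly needs that one phosphate, which rarely occurs alone in normal cells, so ordinary validation never reveals the problem.

Now picture a tube of dendritic cells sorted from mouse colon. Some are actually macrophages, which display dendritic markers and lack the usual macrophage flag. The same gate works in small intestine, where these cells are essentially absent.

The mechanisms differ, but each test looks exclusive until it meets something else that can pass.

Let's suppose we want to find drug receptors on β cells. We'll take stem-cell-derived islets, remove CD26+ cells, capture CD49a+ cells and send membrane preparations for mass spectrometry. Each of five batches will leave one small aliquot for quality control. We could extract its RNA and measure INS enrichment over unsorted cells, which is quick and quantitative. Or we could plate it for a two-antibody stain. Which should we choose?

Notice that passing a test is again being treated as proof of identity. Our beads are the antibody or the gate, and whatever else they retain is the mutant or the macrophage. INS could be handsomely enriched with those cells still present, and we might spend a year pursuing a receptor that belongs to them.

So we want the stain, but with which antibodies? Here you need a fact that no analogy supplies. The δ cells, which make somatostatin, can travel with β cells through this sort and make up roughly a sixth of the product. We don't know for certain why, and labs disagree on whether it happens, so look in your own batches.

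Pair insulin with somatostatin, since glucagon or SLC18A1 would leave δ cells anonymous. Plate thinly, add DAPI, and count several hundred cells to get the somatostatin-only share. Then, before calling any receptor a β-cell target, co-stain it with each of the two hormones.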